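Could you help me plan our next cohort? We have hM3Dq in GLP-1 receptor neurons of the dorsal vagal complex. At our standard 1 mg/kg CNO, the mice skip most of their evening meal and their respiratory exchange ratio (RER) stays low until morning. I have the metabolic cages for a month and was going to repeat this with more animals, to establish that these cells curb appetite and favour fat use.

Titrate the CNO downwards first, comparing vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Record hourly energy expenditure, and measure body temperature before dosing and 2 and 24 hours afterwards. Your standard dose could be inducing a torpor-like state, which itself lowers intake and RER, and extra animals would only reproduce that ambiguity.

Run the main cohort at the lowest effective dose that preserves both expenditure and temperature. That might be 0.03 mg/kg, but circuits probably differ. Should every effective dose suppress metabolism, report that alongside the feeding result.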